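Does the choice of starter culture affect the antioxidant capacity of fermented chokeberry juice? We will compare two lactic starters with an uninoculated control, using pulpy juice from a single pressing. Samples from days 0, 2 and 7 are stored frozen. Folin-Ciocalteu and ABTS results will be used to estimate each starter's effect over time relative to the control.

Juice will be mixed 1:4 with ethanol and sonicated for 30 minutes. Even this can leave reactive material on the pulp, so assaying a filtrate or high-speed supernatant could understate Folin values by up to about a third and ABTS by about a fifth. Unequal losses would distort the starter comparison despite close replicates.

We will therefore postpone clarification until the reactions have finished. Analysts will remix each extract before pipetting, incubate it cloudy with the reagents, then filter through 0.22 μm Nylon 66 and read straight away. Offset starts will equalise reaction times. Calibrants and reagent blanks will be filtered likewise. Folin absorbance at 760 nm will be converted as dilution factor × (blank-corrected absorbance − intercept)/slope.

The benefit is unconfirmed in chokeberry, and any added signal may include other reductants. For each treatment, split extracts from days 0 and 7 will give the percentage missed, 100 × (1 − early-clarified/late-clarified). We will also check two dilutions, measure filtered sample blanks without colour reagent, and read reacted standards before and after filtration, because membrane-bound ABTS dye would resemble antioxidant activity.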